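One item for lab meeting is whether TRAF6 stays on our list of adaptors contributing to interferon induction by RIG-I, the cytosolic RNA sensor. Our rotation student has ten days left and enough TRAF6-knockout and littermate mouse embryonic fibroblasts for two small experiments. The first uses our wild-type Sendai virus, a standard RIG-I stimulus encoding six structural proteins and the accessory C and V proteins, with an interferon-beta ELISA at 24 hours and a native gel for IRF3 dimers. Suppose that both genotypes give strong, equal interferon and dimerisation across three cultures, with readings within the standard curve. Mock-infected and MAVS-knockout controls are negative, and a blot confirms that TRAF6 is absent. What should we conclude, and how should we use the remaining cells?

Your controls dispose of the simplest doubts. The blot rules out residual TRAF6, the mock and MAVS-knockout results tie the response to the expected pathway, and readings within the standard curve exclude a saturated ELISA. These cells can clearly make plenty of interferon without TRAF6 during this infection.

Removing it from your list requires something more, namely that TRAF6 was free to contribute in the littermate cells. Sendai is a standard stimulus because it activates RIG-I strongly, but your virus also makes C and V. From background knowledge, both antagonise interferon induction or signalling, and paramyxovirus V proteins can interfere with TRAF6-dependent signalling. If the virus already suppresses that branch, you are comparing cells that lack TRAF6 with cells that cannot use it. Strong interferon does not exclude this, because MAVS can also signal through other TRAFs. I cannot tell whether such masking happens in your fibroblasts, but none of your controls would reveal it.

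Could the matching IRF3 dimers settle the question? They come from the same infection, so they share that weakness, and they do not report the NF-kappaB arm, where TRAF6 might matter most. A strong stimulus and 24 hours of accumulation could also let a slower response catch up, even with the ELISA in range.

Repeating the infection would therefore teach you little. A virus lacking C and V function would test masking directly, but obtaining and matching stocks is unrealistic in ten days. A purchased RIG-I ligand removes the viral proteins altogether and fits the time available.

I am fairly confident that the best use of the remaining cells is to transfect both genotypes with short 5′-triphosphate double-stranded RNA, keeping your existing controls and measuring interferon-beta at about eight hours. Use a small dose series that reaches below the maximal response. A deficit in the knockout would support a contribution that the infection concealed, while matching curves would justify calling TRAF6 dispensable in these fibroblasts. For lab meeting, keep it on the list as not required for the 24-hour response to wild-type Sendai.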